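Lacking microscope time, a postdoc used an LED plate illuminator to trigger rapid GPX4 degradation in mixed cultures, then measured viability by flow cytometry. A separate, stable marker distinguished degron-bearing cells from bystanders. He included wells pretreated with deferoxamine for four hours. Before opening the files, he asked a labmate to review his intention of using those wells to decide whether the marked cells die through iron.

Viability data reveal a need for iron only if the chelator reaches that iron in time. Deferoxamine gets inside so slowly that, four hours notwithstanding, it may protect bystanders alone. Death in the marked gate would therefore settle nothing.

Rerun the plate with cell-permeable 2,2′-bipyridyl at 100 µM, present from before the LEDs switch on until harvest. Gate the populations separately, and take improved marked-cell survival over vehicle as support for iron dependence. Not every lab finds this split, so retain the deferoxamine wells to check it yourself.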